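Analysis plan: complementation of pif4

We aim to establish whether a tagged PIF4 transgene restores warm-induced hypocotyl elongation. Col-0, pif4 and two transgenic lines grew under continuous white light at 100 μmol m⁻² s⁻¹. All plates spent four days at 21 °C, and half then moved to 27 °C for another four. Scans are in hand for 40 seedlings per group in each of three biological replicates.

The standard comparison is appropriate. Bright light masks the wild-type response, through CRY1, when seedlings are warmed from germination without long nights. These plates had four cool days first, which permits a very strong response at this intensity, so no change is needed.

For each replicate, we will compute 100 × (L27 − L21)/L21 from mean lengths, divide each line's value by Col-0's, and report absolute lengths alongside. Col-0 should elongate strongly and pif4 barely at all. With those controls confirmed, transgenic ratios near one will support rescue under these conditions.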